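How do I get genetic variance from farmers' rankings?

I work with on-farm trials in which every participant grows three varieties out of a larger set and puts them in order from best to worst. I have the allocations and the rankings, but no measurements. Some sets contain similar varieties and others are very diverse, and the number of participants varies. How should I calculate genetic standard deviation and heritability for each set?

The usual approach is to estimate variety scores and pass them to a weighted mixed model, but this tends to understate genetic standard deviation (SD) in diverse sets. A variety that nearly always wins could be moderately or enormously better, so its score has a huge variance. The same goes for a habitual loser. You might expect their extreme scores to inflate the SD, yet weighting all but erases them, cutting off both tails.

So count farms per variety first. Around 30 are generally enough while genetic SD stays below twice the residual SD. From about that point upward, you may need over 100. Then work through each set as follows.

1. Estimate means m with a Thurstonian model, which treats ranks as ordered values with normal errors. Set residual variance to one and a reference mean to zero, so results are in residual SD units.
2. Get covariances by inverting the observed information matrix.
3. Give each variety a quasi-variance q, chosen to minimize Σ[log(qi + qj) − log Var(mi − mj)]² across pairs.
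4. Graph q against m and identify varieties placed first every time or last every time, whose estimates are not finite. These, or tails shooting far above a gentle U, mean trouble even if the software converges. Dropping them trims the spread too, so get more farms or report just the order, which usually remains sound.
5. Use REML with weights 1/q to fit m = intercept + g + e. The SD of the random variety effect g is your genetic SD.
6. Calculate Cullis heritability, 1 − v/(2 × genetic variance), with v the average prediction error variance of pairwise differences. Values under about 0.25 are unreliable and may be overstated.

The farm counts are simulation-based guides for one environment and a normal trait. Test them by generating rankings for your own layout and rerunning both stages, tracking bias and failed fits. Include SDs above your estimate, or an underestimate may falsely reassure you.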